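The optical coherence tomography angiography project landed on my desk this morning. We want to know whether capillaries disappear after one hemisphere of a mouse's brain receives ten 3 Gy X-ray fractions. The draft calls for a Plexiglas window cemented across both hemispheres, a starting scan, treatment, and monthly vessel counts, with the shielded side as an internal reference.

X-rays could degrade the window over precisely the treated side, making obscured capillaries look lost. The starting scan, shielded side, and any shams would all have unexposed optics, so none controls for that. I will irradiate first and cement windows once the scalp permits. Separate unirradiated mice, matched for age and surgery date, will replace the starting scan. Support for this hazard is slim, but before reinstating that scan I would need to see equal signal strength and sharpness through exposed and unexposed windows in live mice throughout follow-up.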